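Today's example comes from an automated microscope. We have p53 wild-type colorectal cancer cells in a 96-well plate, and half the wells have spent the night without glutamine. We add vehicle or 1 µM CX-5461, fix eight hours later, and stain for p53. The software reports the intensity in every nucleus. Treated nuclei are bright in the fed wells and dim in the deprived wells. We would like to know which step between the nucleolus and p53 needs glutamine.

Most people would now stain for MDM2 or ribosomal proteins, which takes for granted that the drug worked in both halves of the plate. Without glutamine, though, 1 µM can fail even to lower pre-rRNA. The cells still make uL5 and uL18, the proteins that restrain MDM2, but the trigger for releasing them is missing. Your p53 images cannot show you that.

So lay out a new plate with vehicle, 1, 3 and 10 µM in each medium. Keep sister wells for RT-qPCR of the pre-rRNA 5′ external transcribed spacer, and compare every well with vehicle in the same medium. Around 10 µM can bring back both the RNA drop and the bright nuclei. Work at the lowest concentration that does both. You have reason to look downstream only when pre-rRNA drops and the nuclei stay dim.

Remember that this rescue rests on limited work in colorectal cultures, so titrate your own line. And because CX-5461 also hits topoisomerase II, add a γH2AX channel and check that uL5/uL18 knockdown removes the p53 signal.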